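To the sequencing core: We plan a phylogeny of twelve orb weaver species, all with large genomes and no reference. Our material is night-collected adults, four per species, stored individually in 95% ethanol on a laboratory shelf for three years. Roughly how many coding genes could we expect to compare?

Your samples have had treatment that looks fatal to a fragile signal. That impression often misleads, because detection may need only a sheltered remnant. Fluorescent proteins tethered to membrane channels, for instance, still outline neurons in frozen sections after solvent baths.

Your remnant is overlapping RNA fragments, probably preserved by dehydration. Writing them off would mean settling for a small gene panel or collecting again needlessly.

Plan on a few thousand shared single-copy genes and BUSCO completeness approaching 90%, subject to a pilot, since spiders can yield that after years in warm 95% ethanol. Keep vouchers and send three spares. We will blot them, grind them whole over liquid nitrogen, extract with 900 µl TRIzol plus 8 µl glycogen, scaled up for large animals, and sequence amplified cDNA before considering DNA.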